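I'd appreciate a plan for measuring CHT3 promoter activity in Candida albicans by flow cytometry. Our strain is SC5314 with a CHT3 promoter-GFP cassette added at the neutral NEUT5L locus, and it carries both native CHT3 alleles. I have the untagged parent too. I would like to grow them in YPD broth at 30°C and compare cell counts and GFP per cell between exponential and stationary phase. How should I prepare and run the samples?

Your YPD cultures are suitable. Counting becomes troublesome when cells lack Cht3, because homozygous deletion mutants remain in chains in broth and each chain registers as one bright event. Those strains call for growth on Winge agar. Your reporter sits at a separate locus and both native alleles are present, so the cells still make the chitinase and should separate like the parent.

1. Start three independent overnight cultures of each strain from single colonies, shaking in YPD at 30°C.

2. Dilute into fresh YPD to an OD600 of about 0.1. Take the exponential sample at about 0.6 to 0.8, and the later sample once the density has stopped rising. Keep the sampling times consistent between repeats.

3. Wash the cells in PBS to remove the fluorescent medium, resuspend at roughly a million per mL, and vortex. Record all dilutions.

4. Take the customary quick look under the microscope. Expect mostly single yeast cells and budding pairs, with more buds in the exponential sample.

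5. Add counting beads and run the samples promptly at a low flow rate, with identical detector settings. Calculate concentration as yeast events divided by bead events, multiplied by the bead concentration in the tube and the dilution factor. A budding pair counts as one event, as usual.

6. For fluorescence, gate singlets by area versus width in forward scatter and then side scatter. Collect at least 10,000 gated events per sample.

7. Subtract the untagged parent's median signal from the reporter's median at the matching growth phase, since autofluorescence changes as cultures age.

Report the corrected values for each independent culture, along with medium, growth phase and forward scatter, because cell size can affect brightness. GFP is fairly stable, so some of the stationary-phase signal may reflect earlier promoter activity.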